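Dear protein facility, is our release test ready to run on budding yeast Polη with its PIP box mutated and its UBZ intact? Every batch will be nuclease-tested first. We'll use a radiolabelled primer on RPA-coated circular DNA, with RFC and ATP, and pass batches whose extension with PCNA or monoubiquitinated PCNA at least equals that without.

Primer degradation would be the usual concern, but your nuclease screen covers that.

We would change the pass rule, which supposes that disabling a contact can remove only a benefit. When the partner is mounted on the substrate, it can also impose a cost that the contact normally overcomes. Should PCNA hamper your mutant in this way, you would fail correct batches.

Human Polη stripped of its three PIP boxes extends less with either clamp than with none, probably because loading puts the primer end out of easy reach. Its UBZ needs at least one box to stimulate. Yeast may differ, so please measure before setting limits.

Run a verified mutant batch in replicate with no clamp and with each clamp, alongside wild type as a loading check. If extension drops, omit RFC, which should remove a loading-dependent effect. Then judge catalytic activity from the no-clamp lane, and take the permitted clamp ratios from those replicates, even if they lie below one.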